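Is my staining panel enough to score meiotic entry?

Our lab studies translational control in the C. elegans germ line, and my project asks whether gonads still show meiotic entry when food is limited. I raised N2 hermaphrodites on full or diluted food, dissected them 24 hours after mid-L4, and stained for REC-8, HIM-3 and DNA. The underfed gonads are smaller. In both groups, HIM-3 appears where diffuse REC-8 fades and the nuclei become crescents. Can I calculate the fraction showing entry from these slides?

Best answer: Check in each gonad that HIM-3, REC-8 and nuclear shape tell the same story, since their agreement matters most. Yours agree, so go ahead with the slides you have.

This panel can mislead when RNA regulators have been removed. In gld-1 gls-1 double mutants, HIM-3 is undetectable although cells enter meiosis, and phospho-SUN-1 is needed as an independent marker. Even that evidence comes from just one allele combination. Your animals are N2, so those genes are intact, and HIM-3 is visible in the expected place on both diets. You have no reason to add another meiotic marker.

Score them in the ordinary way:

1. Confirm that both antibodies worked in the well-fed animals from each staining batch. Set aside damaged or wholly unstained gonads. If penetration is ever doubtful, a germ cell antigen such as GLH-2 will test it.
2. Start at the distal tip and move proximally until nucleoplasmic REC-8 falls strongly and crescent-shaped nuclei appear. Some REC-8 stays on meiotic chromosomes, so do not wait for it to vanish.
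3. Call the gonad positive if nuclei beyond that boundary carry chromosomal HIM-3. You do not need to see pachytene or gametes.
4. Call it negative if nucleoplasmic REC-8 continues throughout, with neither meiotic morphology nor HIM-3. Should you want an example of that appearance, gld-3 nos-3 is a suitable negative control.
5. For each diet, divide the number of positive gonads by the number scored. Report both counts, the age at dissection and the three stains used.

Describe the outcome as meiotic entry. A positive score does not tell you whether the axes assemble normally or whether the underfed animals complete meiosis, and those questions would need their own measurements.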